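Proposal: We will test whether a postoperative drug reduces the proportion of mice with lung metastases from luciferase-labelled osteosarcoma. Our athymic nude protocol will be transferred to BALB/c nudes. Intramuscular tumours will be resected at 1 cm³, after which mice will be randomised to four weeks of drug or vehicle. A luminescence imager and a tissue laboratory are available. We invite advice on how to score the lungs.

Review: The customary objection, that the drug might reduce spread merely by shrinking the primary, doesn't apply because dosing follows resection. My concern is that the host is changing, while the most convenient readout depends on how well cells grow in it. An assay that needs proliferation overlooks whatever is alive but barely dividing. Chytrid spores protected from an inhibitor by added metal, for instance, can look no better than dead ones until fresh medium lets them grow.

Small lung deposits could go uncounted in the same way. If both arms were dark, a useful drug would show no benefit at any sample size.

With Ewing sarcoma, this very strain switch can abolish lung luminescence while leaving roughly 60% of controls with metastases, probably because growth slows. Findings conflict between laboratories, and osteosarcoma may behave differently, so please check with about ten untreated mice, ideally alongside athymic nudes. Image and fix every lung, examine evenly spaced H&E sections, and calculate what fraction of histology-positive lungs glowed. Meanwhile, name histology as the primary endpoint and budget on it. If the pilot supports 60% incidence, detecting a fall to 20% with 80% power needs about 23 evaluable mice per arm.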